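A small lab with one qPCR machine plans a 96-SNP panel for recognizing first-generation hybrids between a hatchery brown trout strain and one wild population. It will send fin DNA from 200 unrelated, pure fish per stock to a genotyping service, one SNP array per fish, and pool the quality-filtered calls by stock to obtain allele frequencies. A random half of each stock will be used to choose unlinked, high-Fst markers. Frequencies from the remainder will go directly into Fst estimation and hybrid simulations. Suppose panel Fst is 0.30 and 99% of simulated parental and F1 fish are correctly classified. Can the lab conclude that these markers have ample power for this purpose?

The main danger in choosing high-Fst markers is that some look informative through sampling luck. Here, selection uses one random half of each stock and evaluation uses the other, so that luck does not carry into the reported Fst of 0.30. The fish are also unrelated and pure, which removes family structure and existing admixture as explanations.

Pooling could distort frequencies if DNA were mixed before measurement, since fish would contribute unequally. However, each fish has its own array and only the calls are pooled, which is simply allele counting. This discards associations between loci, but unlinked markers within pure stocks should be nearly independent, as the simulations assume. Quality filtering could preferentially drop certain genotypes at an occasional locus, but is very unlikely to manufacture strong differentiation across 96.

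Using the estimated frequencies directly treats them as exact. With 100 validation fish per stock, each rests on about 200 allele copies and has a standard error of at most 0.035. An Fst of 0.30 implies typical stock differences of roughly 0.4 to 0.55, depending on the estimator, so the resulting optimism is slight.

A rough calculation supports the simulation. With frequencies near 0.7 and 0.3 at 96 independent loci, an individual's estimated hatchery ancestry has a standard deviation of about 0.08. Wild, F1 and hatchery fish centre on 0, 0.5 and 1, putting each decision boundary about three standard deviations away. Accuracy of around 99% or better is therefore expected, and a few failed assays or miscalls in routine qPCR genotyping would barely reduce it. Backcrosses would be harder to distinguish, but the stated purpose covers only first-generation hybrids between these two stocks.

There is little risk that the power has been materially overstated. The lab can conclude that the markers are ample for this purpose and proceed as planned.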